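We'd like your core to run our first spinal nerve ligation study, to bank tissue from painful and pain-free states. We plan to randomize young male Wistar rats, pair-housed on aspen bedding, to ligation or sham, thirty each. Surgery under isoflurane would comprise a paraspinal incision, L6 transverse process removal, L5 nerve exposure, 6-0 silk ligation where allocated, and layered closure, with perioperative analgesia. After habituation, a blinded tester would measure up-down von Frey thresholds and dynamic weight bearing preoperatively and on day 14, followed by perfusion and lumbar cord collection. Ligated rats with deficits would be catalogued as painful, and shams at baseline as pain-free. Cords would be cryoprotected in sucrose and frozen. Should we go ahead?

Picturing the fortnight from a sham rat's side, I see a substantial injury. Its back muscles are cut and retracted, bone is removed, and a spinal nerve is exposed. Analgesia covers the early period, but input from healing tissue continues to reach the lumbar cord for days. That makes it a good control for the ligature. Whether it supplies a cord in a normal, pain-free state is another matter.

By day 14, its thresholds and weight bearing may well be back at baseline. After deep injury, however, behaviour can recover because spinal opioid signalling and descending inhibition are holding a persisting sensitization in check. Glial and transcriptional changes can also outlast tenderness, and hindpaw tests could miss a sore back. Selecting shams at baseline excludes obvious nerve damage, but cannot distinguish an unaffected cord from a compensated one. Future users could then overlook pain-related changes shared by both groups, or mistake active suppression for normal biology. With every rat operated on, nothing in the bank would reveal this.

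I also wonder about the final hour, since filament testing can induce phosphorylated ERK and Fos in a sensitized cord. The stimulation is brief and light, though, and both groups receive it, so I wouldn't redesign a general bank around it. Isoflurane, analgesia and bedding are likewise shared. An opioid antagonist challenge could expose hidden sensitization, but would alter the very tissue you want to keep.

I would go ahead with two changes. Randomize an additional unoperated group with matched anaesthesia, analgesia, handling and testing, housed in their own pairs, as the pain-free reference. Then catalogue the shams as postsurgical animals with baseline behaviour. I'm fairly confident that calling them pain-free risks misleading users, though unsure how large the remaining spinal changes will be at day 14.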